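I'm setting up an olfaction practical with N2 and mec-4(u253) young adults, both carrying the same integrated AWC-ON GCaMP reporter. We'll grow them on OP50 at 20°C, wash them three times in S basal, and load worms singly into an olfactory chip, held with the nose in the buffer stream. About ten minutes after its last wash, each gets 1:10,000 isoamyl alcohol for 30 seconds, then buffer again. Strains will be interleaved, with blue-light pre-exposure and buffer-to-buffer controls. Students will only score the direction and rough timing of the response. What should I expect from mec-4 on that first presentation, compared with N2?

Start with where MEC-4 acts. It is a channel subunit in the gentle-touch neurons, and u253 removes its function. AWC detects isoamyl alcohol through its own cilia, using G-protein signalling and cGMP-gated channels, none of which requires MEC-4. This is also a different kind of allele from the dominant ones that make touch cells degenerate, so there is no reason to anticipate damage to the olfactory apparatus.

An indirect effect deserves more thought, because losing touch input can alter neuropeptide signalling and change olfactory behaviour. The chip also presses on the body, which the two strains will sense differently. Such modulation could affect transmission to interneurons, chemotaxis or perhaps response size. Your students, though, are watching the sensory neuron itself and scoring direction and rough timing, which are set mainly by its own transduction machinery.

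Then there is the worms' recent history. Taking them off OP50 removes food odours, and prolonged starvation can alter olfactory responses. Ten minutes in buffer is an ordinary interval for this recording, however, and should leave AWC with enough resting activity for odour to suppress. Nor should a first, 30-second exposure at 1:10,000 cause enough adaptation to erase the rebound. Light and flow changes could add responses of their own, but your pre-exposure and buffer switches already cover those.

Expect mec-4 to look like N2 on that first presentation. Fluorescence should fall within the first few seconds of isoamyl alcohol arriving and stay low while it is present. When buffer returns, it should rise sharply above the starting level, peak within several seconds to about ten, and decline over tens of seconds. The initial dip may be subtle in a dim animal of either strain, so the rise on removal will be the feature students see most easily. Individual worms will differ in amplitude, but I would be very surprised by a strain difference in what you are scoring, and I would run the practical unchanged.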